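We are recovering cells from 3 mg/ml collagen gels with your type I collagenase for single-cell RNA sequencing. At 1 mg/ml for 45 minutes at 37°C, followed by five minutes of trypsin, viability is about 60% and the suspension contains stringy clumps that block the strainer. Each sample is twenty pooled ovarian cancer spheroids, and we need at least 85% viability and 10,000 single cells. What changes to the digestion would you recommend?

I would add DNase I and replace the trypsin, because the strings are most likely DNA from damaged cells. Undigested collagen is the next suspect. To check, add DNase to a clumpy aliquot: DNA strings should disperse within about five minutes, while collagen persists.

For the next run:

- Mince the gel and use 2 mg/ml collagenase with 100 U/ml DNase I in HBSS containing calcium and magnesium. Rock at 37°C and stop once the gel dissolves, usually in 15 to 30 minutes.
- Pellet the spheroids, wash in calcium-free PBS, and use Accutase for about 10 minutes, pipetting gently. TrypLE is better for stubborn spheroids.
- Dilute with cold medium and spin at 300 g for five minutes. Repeat the DNase if strings return.
- Wash twice in PBS with 0.04% BSA, since DNase and EDTA can compromise library preparation, then use a prewetted 40 µm strainer.

On a spare sample, check viability before digestion and after each enzyme. If the cores are already dead, use smaller or younger spheroids. If collagenase causes the loss, return to 1 mg/ml or try another lot.

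Use BSA-coated tubes, and aim for 20,000 to 30,000 cells to cover washing and capture losses. Should viability remain below 85%, pool two to three times as many spheroids and add magnetic dead-cell removal.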